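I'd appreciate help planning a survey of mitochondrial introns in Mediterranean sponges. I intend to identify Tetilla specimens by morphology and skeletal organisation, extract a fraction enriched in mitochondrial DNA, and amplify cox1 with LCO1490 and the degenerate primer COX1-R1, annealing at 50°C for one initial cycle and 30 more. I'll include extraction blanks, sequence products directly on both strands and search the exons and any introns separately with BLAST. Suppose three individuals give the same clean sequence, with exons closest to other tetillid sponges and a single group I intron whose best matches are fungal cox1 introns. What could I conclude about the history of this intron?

Let's draw what we actually read: one PCR product running from exon, through intron, into exon. Sponges harbour fungi, our primers are broad, and neither mitochondrial enrichment nor extraction blanks would exclude a resident fungus. But if we had amplified its gene, the exons would be fungal too, and a mixture would generally give extra bands or overlapping traces. We instead have tetillid exons joined to the intron. A PCR chimera would need precise switches at both junctions and would have to dominate in three separate animals, which is very unlikely. If the sponge had no intron, we would simply see a shorter, uninterrupted sponge sequence.

Next, we should ask how much a best BLAST match tells us. Fungal introns are heavily represented in databases, and these mobile elements move between lineages, so the closest match need not be the donor. Could the intron instead be ancient and vertically inherited? That would require many independent losses across animals, whose mitochondria mostly lack introns. Transfer is the simpler explanation, especially as group I introns often encode homing endonucleases that target conserved sites.

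We can conclude that the intron sits in Tetilla's own cox1 and was most likely acquired horizontally, plausibly from a fungus or a source carrying a related intron. We can't yet identify the donor or date the event, which may have occurred in an ancestral sponge. To sharpen that history, we would compare insertion sites, survey related sponges, and test whether the intron or endonuclease tree conflicts with the exon tree.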